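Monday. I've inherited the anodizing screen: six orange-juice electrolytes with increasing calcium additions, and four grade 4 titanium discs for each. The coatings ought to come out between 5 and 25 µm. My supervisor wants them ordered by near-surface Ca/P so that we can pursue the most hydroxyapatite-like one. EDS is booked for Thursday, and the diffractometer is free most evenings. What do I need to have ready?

Mainly, I need polished cross-sections. It's tempting to load the discs flat and pick whatever lands nearest 1.67, but these coatings can read several tenths higher that way than in section, even thick ones. I could drop a mostly hydroxyapatite recipe as too calcium-rich and promote one with no detectable hydroxyapatite.

Cutting is irreversible, so Thursday goes to face-on spectra at 12 kV, with thin-film XRD that evening. Then I'll section, embed in conductive epoxy, wet grind at 220 grit, and polish with 9 µm diamond and 0.02 µm colloidal silica.

Each coating gets three line scans at 12 kV and 5,000–10,000×, at three points per micrometer. My ranking number is atomic percent Ca divided by atomic percent P over the outermost 2 µm.

I'll list the face-on values too, since polishing might wash off real surface calcium. If a section reads low but diffraction shows hydroxyapatite, I'll believe the diffraction, as mixed phases can do that.

I'm booking the polisher and a second EDS session, and keeping all six recipes until then.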